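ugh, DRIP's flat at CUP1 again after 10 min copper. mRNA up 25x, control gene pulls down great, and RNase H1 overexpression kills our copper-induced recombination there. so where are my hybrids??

My best bet is that they form but are too short or unstable to survive your prep. DRIP can miss hybrids at acutely induced genes, and your control only shows that stable ones survive. CUP1 transcription units are also tiny, and short R-loops can collapse once extraction and cutting release supercoiling.

I'd switch to crosslinked ChIP of FLAG-tagged Rnh1 (R-ChIP) to catch them in the cell, though it isn't guaranteed at CUP1. Express it from a tet-off promoter, withdrawing doxycycline 16 hours beforehand. Fix cultures with and without copper before pelleting, using 1% formaldehyde for 10 minutes at growth temperature. Signal should rise with copper and exceed both an intergenic region and a copper-treated empty-vector control, because highly transcribed yeast genes are notorious for false ChIP signal. Occupancy is indirect evidence, so include a hybrid-binding mutant too. Active Rnh1 can remove some hybrids, while a catalytically dead version can stabilise them.

Next is timing. CUP1 transcription peaks within minutes and then gets turned down, so abundant mRNA doesn't mean you've caught the hybrids. Recombination also adds up events over a much longer exposure, possibly from a few cells in S phase. Try 0, 2, 5, 10, 30 and 60 minutes, plus the exact conditions of your recombination assay.

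Third, the readout could be hiding them. Check today that your digest doesn't cut the amplicon or separate it from the gene, and tile primers across the repeat. Use percent input to account for copy number, and compare with RNase H-treated DNA. If flat means equally high with and without copper, and RNase H removes it, you already have hybrids there before induction.

If you repeat DRIP, try gentle spheroplast lysis with no RNase A, sonication or heating above 37°C, and use enzymes that cut outside the transcribed region. Run that time course in wild type and an rnh1 rnh201 double deletion. A peak at another time points to timing, while signal only in the mutant suggests rapid removal in the cell.

Also check that CUP1 still induces normally with RNase H1 overexpressed, against empty vector in the same medium. If it does, and catalytically dead enzyme doesn't suppress recombination, you have a good case for hybrids even with a flat DRIP.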